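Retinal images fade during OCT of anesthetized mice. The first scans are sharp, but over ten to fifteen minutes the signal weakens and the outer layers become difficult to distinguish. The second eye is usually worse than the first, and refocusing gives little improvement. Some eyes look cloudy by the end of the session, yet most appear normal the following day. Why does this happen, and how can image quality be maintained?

This is almost certainly corneal drying with reversible lens clouding. Anesthetized mice stop blinking, and evaporation and cooling cloud the lens within minutes, especially under ketamine/xylazine. The second eye is worse because it has been exposed longer, and refocusing cannot recover scattered light.

Protect both eyes the moment the mouse is down. Dilate with tropicamide beforehand, apply a clear hypromellose or carbomer gel, and keep the waiting eye thickly covered. For imaging, a plano mouse contact lens over a little gel works best. Otherwise, apply saline every minute or two and wick off the excess. Save petrolatum ointment for recovery, since it blurs scans.

Keep body temperature near 37°C from induction, anesthetize one mouse at a time, and take essential scans first. Alternate the starting eye so fading does not bias comparisons.

If the signal drops, rewet the eye. Immediate improvement points to the tear film, while persistent cloudiness behind the pupil points to the lens. An established lens opacity rarely clears quickly enough, so rescan another day.

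If clouding continues, switch to isoflurane at about 1 to 2%, keeping nose cone leaks away from the eyes. Reversing xylazine with atipamezole also shortens exposure during recovery. Check eyes still cloudy the next day with fluorescein for corneal ulcers.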